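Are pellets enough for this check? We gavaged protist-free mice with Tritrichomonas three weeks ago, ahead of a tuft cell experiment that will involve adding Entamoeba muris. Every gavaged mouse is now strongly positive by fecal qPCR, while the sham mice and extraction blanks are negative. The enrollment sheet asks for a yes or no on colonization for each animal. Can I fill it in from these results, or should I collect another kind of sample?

Best answer: Yes, fill it in. Pellets become misleading when you use similar fecal copy numbers to argue that two groups carry equal loads, for instance to explain a difference in tuft cell response. Cecal burden can drop without feces showing it, so that question needs cecal contents. Your sheet only asks whether each mouse is colonized, and fecal qPCR answers that well. With strong positives three weeks after gavage and clean negative controls, you can mark the gavaged animals as colonized and enroll them as planned.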